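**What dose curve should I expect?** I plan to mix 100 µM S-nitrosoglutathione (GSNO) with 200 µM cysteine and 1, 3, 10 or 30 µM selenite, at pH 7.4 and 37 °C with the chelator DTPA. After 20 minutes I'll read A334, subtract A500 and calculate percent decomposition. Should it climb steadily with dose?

**Best answer.** You are assigning a late optical signal to one substance while everything around it changes. Anything else that develops a signal in that channel gets counted too. Calcium imagers meet this in the cochlea, where injured tissue can brighten with no indicator present, probably because cells shrink.

Your extra signal comes from reaction products, which will pass for surviving GSNO. Your curve may therefore turn downward at the higher doses, although they react faster. GSNO starts at only about 0.09 in a 1 cm cuvette, so 0.04 from products would make complete decomposition read as 55%.

At 10 µM selenite, GSNO is essentially gone in 5–6 minutes. Absorbance then rebounds to a plateau that subtracting A500 doesn't remove. Collect full spectra every 30 seconds for 30 minutes, find the minimum of A334 − A500, and check that the 334 nm band has vanished. Report (start − minimum)/start, as a lower bound if the trace rebounds, and compare doses by the half-time of the fall.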